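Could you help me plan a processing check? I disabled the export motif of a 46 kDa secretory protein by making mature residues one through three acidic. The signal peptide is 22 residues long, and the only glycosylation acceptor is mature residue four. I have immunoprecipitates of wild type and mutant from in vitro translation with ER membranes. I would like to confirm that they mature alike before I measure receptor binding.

Your acidic residues lie exactly between the cleavage site and the sequon. There they can stop glycosylation while sparing cleavage, putting the mutant 2–3 kDa below wild type, which can be glycosylated despite engaging its receptor during translation. This is thinly documented and inconsistent between mutants and laboratories, so test it directly.

1. Prepare an acceptor asparagine-to-glutamine control, a double mutant adding your acidic change, and a glutamine control with cleavage blocked.
2. Repeat the translations with and without subsequent proteinase K treatment, and score protected bands. Your signal peptide adds about 2.4 kDa, so stray precursor could look glycosylated.
3. Run all five together until the 26 kDa marker exits.
4. Comigration of mutant, double mutant and glutamine control below wild type indicates cleavage without glycosylation. A mutant above its double mutant has a glycan. Use the uncleaved control if the other two controls disagree.
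5. Verify with Endo H, which lowers only glycosylated bands.

If the glycan is absent, establish that the glutamine control binds and is secreted, then measure the double mutant against it.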